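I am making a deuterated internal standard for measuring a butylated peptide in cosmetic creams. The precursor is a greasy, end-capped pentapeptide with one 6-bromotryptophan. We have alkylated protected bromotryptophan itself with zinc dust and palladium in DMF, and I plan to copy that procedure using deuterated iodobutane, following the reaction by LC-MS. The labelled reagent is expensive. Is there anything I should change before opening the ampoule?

Change the solvent. A protected amino acid dissolves readily in DMF, but a greasy pentapeptide may not. It then tends to react incompletely and exchange much of its bromine for hydrogen, and extra labelled iodide is no dependable cure.

Rehearse with ordinary iodobutane:

1. Take up the precursor in dry 3:2 DMF/DMSO, see whether it dissolves at reaction concentration, and bubble argon through for 30 minutes. Keep DMF in the majority, since neat DMSO couples less well, possibly because it binds the metals.
2. Under argon, combine 4.4 equivalents of freshly activated, dry zinc with 10 mol% Pd(amphos)2Cl2. Add solvent, four equivalents of iodide and finally the peptide solution.
3. Purge, seal and stir hard for one to two days at 40 °C.
4. Measure product, bromide and debrominated peptide separately at 220 nm. The last lies 78 Da below the bromine-79 precursor and should stay under a tenth of the total.

The best ratio is not well established, so include a 3:1 vial. Commit the ampoule to whichever blend gives more product.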